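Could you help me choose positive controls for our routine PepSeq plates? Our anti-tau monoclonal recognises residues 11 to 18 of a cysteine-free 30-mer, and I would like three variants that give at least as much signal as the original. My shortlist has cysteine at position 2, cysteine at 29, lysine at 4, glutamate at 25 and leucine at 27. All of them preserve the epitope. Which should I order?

Take both cysteine variants off your list of likely winners. Although a free thiol might seem to offer bivalent dimers and better capture, a single added cysteine usually costs signal in PepSeq, even at a distant terminus. The other three could land substantially above or below the original, and residue identity will not tell you which.

I would run a pilot before committing.

1. Place each proposed amino acid, including cysteine, at several flanking positions. Assay these in triplicate with the original, many nonbinding peptides and buffer-only controls.
2. Divide each variant's mean Z by the original's. The median ratio for the cysteine variants estimates their penalty. This check matters because the pattern is known from very few antibodies.
3. Choose individual variants whose replicates consistently reach or exceed the original's range. If none does, keep the original as your control.
4. Order exactly the peptides you tested, since shifting the epitope and changing its padding can alter Z several-fold.

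Describe the winners as better enriched. Claiming higher affinity would require an independent binding measurement.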